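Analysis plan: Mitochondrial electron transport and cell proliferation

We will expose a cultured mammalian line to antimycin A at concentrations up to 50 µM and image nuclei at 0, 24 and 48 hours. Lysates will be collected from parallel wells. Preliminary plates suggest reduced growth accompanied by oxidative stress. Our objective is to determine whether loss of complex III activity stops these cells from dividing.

Every independent experiment will compare three antimycin lots, drawn from at least two suppliers, with vehicle, and each lot will be analyzed separately. This fermentation product can cause arrest with one lot and little change with another. Replicating a single lot would miss that, even with target saturation and the expected peroxiredoxin hyperoxidation.

The primary outcome will be population doublings, log2(final count/initial count), expressed as the difference from vehicle at each dose. Oxygen consumption will establish which doses block respiration through harvest. Serum will come from one batch, with a second used for confirmation.

Secondary outcomes will be BrdU incorporation and Annexin V/7-AAD staining. ATF4, CHOP and HO-1, compared on a shared blot, will serve only as warnings because they lack validated thresholds.

We will attribute arrest to complex III only if all lots produce it at blocking doses, and will seek corroboration with myxothiazol. Continued division under any fully inhibiting lot will mean that inhibition alone is insufficient in our conditions. Because evidence on lot variation is sparse, we assume neither outcome.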